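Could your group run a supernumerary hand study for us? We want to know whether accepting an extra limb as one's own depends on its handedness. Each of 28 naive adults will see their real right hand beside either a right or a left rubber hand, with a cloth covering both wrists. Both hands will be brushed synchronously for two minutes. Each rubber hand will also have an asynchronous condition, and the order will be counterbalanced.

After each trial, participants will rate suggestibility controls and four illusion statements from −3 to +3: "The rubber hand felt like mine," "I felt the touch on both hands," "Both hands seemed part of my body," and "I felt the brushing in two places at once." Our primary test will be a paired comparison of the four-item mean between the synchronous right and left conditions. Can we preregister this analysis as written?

The four statements do not all measure what you want to know. Two ask whether the rubber hand belongs to the body, while the other two ask where touch is felt. Those experiences often go together, but handedness could separate them. Someone watching a left rubber hand being brushed in time with their own right hand might report touch in two places while firmly denying that the rubber hand is theirs. Averaging would then dilute a real difference in ownership. Conversely, a difference confined to touch could make the mean significant and be reported as ownership.

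I wondered whether two minutes of brushing could hide the effect, since ratings can level off and give a weaker illusion time to catch up. But the real hand stays in view, which should keep ownership short of the ceiling, and I would not expect extra brushing to overcome an anatomical mismatch. Two minutes should also be enough for most responsive people to feel something, so I would keep it. Counterbalancing deals with simple order effects, and the cloth removes the visible gap at the wrist for both rubber hands.

The comparison itself needs a little thought. A right rubber hand may attract higher ratings just because it resembles the hand beside it, whatever the brushing does. Your asynchronous trials can show whether that happens. However, such a difference would still be an effect of handedness on ownership, which is your stated question, and subtracting it could remove part of the answer. The synchronous comparison can therefore remain primary, with your suggestibility items helping to judge general agreement. With 28 people, it should detect a moderate to large difference, though a null result would leave a small one open.

I am fairly confident that the design is sound and that the composite is its weak point, although I cannot say how far touch and ownership will diverge. We could run it, but I would change the preregistration so that the primary paired test uses the mean of "The rubber hand felt like mine" and "Both hands seemed part of my body." I would register the two touch items as a separate secondary outcome, and the interaction between handedness and synchrony as the test of whether any ownership difference depends on matched brushing.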